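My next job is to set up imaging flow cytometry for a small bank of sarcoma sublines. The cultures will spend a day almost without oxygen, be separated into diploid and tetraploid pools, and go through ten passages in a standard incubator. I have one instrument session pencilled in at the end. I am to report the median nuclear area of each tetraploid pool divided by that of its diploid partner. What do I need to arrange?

My ratio assumes that the denominator stays still. In the Ewing sarcoma line SK-ES-1, it doesn't. Diploids collected after severe hypoxia leave the sorter with ordinary nuclei, yet 6–10 passages later those nuclei look like the tetraploids'. Diploids with no hypoxic history keep their size. Nobody knows the cause, and I will have to find out whether our cells do it too. If they do, I could report a ratio near one when both pools are enlarged, whichever instrument takes the pictures.

So I need pools sorted from cultures that never lacked oxygen, split on the same schedule. Their diploids will be my denominator. I also need a second booking, immediately after the sort. At both sessions I will run every pool and the parental cells with the same nuclear mask, then compare each pool with its own starting value.

If both kinds of diploid hold steady, I will report the ratios. If both move, I will troubleshoot culture, sorting and imaging. If only the exposed ones enlarge, I will measure their DNA content and withdraw them as diploid controls.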